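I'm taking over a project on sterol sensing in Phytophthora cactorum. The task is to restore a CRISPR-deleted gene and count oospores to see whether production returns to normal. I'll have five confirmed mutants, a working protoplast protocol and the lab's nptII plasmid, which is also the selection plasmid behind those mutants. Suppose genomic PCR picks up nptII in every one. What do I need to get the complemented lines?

My instinct would be to find another marker, but a band only tells me that some DNA is present. In P. sojae, knock-outs often become G418-sensitive off the drug while staying PCR-positive, and fresh nptII works for a second selection in an Avr1b-1 knock-out of strain P7063. How well that transfers to another species isn't established, so for P. cactorum I'll treat it as something to try, with a control.

First I'll check the allele maps. If nptII replaced the gene, I need a different marker. If it was only for selection, I'll subculture all five without G418, since some may hold on to partial resistance.

Then comes the choice that counts most. I'll plate them on G418 beside wild type and a resistant line. The P. sojae concentration is 50 μg/ml for both testing and selection, and my controls will show whether it separates sensitive from resistant here. Any mutant that creeps outward is out, because in P. sojae a weakly resistant recipient throws up numerous false positives.

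The fully sensitive lines go on to nptII RT-PCR, with actin and the resistant line as controls. I want no detectable transcript, whatever the genomic PCR says.

My rescue construct needs synonymous changes where the original guides bind, in case Cas9 and the guides are still around. I'll introduce it with fresh nptII plasmid by PEG treatment of protoplasts and select on G418. That same day, part of the batch gets the whole treatment minus plasmid, and goes on G418 too. Colonies only with plasmid would support reuse in my line.

Surviving the drug doesn't prove the edit, so I'll purify, genotype and confirm expression before counting any oospores.

If none of the five gives a clean background, I'll move to a second marker that works in our strain. This week, I'll read the maps and start the drug-free plates.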